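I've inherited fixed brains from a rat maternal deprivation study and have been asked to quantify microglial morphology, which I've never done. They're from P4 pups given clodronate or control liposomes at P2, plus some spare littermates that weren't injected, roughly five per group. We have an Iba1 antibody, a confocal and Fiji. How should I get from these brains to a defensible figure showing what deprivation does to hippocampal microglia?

First get the rearing and litter records, because the groups you list differ by injection. Without non-deprived litters, you can't show a deprivation effect. If you have both, compare uninjected pups, analysing control liposomes separately. Injection and even empty liposomes can alter newborn microglia, so a difference confined to those pups may reflect deprivation plus a second challenge. Use clodronate brains only to assess depletion, as survivors are unrepresentative.

- Cryoprotect in 30% sucrose, cut at 50 µm and stain for Iba1 (typically 1:500 to 1:1000), piloting on non-hippocampal sections.
- Image three matched CA1 sections per pup at 40x with 0.5 µm steps.
- Working blind, measure density, soma area and branching (Fiji's SNT), tracing about 20 systematically sampled cells per pup. Include the percentage of unbranched cells, since average branching can miss a change. Sparse branching is normal at P4.

Plot pup means beside representative images, with litter as the experimental unit. With one litter per condition, keep it descriptive.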